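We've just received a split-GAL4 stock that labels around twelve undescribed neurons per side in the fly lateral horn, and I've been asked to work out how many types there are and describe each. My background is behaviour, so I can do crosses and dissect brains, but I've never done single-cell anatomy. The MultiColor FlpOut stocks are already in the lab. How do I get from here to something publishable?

Use MCFO to collect single cells, register them to a standard brain and match them to the connectomes, where your neurons are very probably already reconstructed. First image the whole pattern with nc82 in about five brains to establish cell number and tracts.

Cross the split to heat-shock MCFO-1 and pilot 10, 15 and 25 minutes at 37°C in young adults, dissecting three to five days later. Aim for one to three cells per side. Follow Janelia FlyLight's staining and DPX mounting protocols, then image the whole brain at 20x and the arbors at 63x. Keep a channel for nc82, because registration depends on it. Plan on 60 to 100 clean cells of known sex, since labelling is uneven and rare types are easily missed.

Register to JRC2018 with CMTK, trace in Fiji's SNT and cluster with NBLAST in natverse. Search NeuronBridge for matches, and compare hemibrain and FlyWire, adopting existing names. Call something a type when its tract and arbor territories recur in at least three animals and differ consistently from the others. Avoid defining one by a shorter arbor alone, since a split line may stunt the cells it labels, and more brains would repeat the error. Confirm such forms in the connectome or a driver sharing neither hemidriver, or call them putative. If light microscopy cannot separate two groups, connectivity may.

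For the paper, state how many cells and lines you used, and show each type's morphology, cells per side, connectome match, main partners, polarity from a synaptotagmin marker and transmitter staining. Take five brains through registration before scaling up, as that exposes mounting problems early.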